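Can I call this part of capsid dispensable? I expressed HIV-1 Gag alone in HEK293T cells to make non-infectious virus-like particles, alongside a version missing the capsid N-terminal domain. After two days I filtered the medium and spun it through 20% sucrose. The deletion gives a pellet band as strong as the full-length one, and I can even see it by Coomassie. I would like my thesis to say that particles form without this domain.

Best answer: Not yet. Gag that makes no recognizable particles can still give a Coomassie-visible band, probably because it leaves on membrane fragments that pass the filter and sediment.

Fix producer cells at harvest and examine them by thin-section electron microscopy, alongside full-length and empty-vector controls. Spherical buds and free shells about 100 nm across would support your claim. Broad, dense membrane patches alone suggest defective assembly, in which case image the pellet too, since sections can miss rare particles. Until then, write that the mutant is released in pelletable form and that particle formation is undetermined.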